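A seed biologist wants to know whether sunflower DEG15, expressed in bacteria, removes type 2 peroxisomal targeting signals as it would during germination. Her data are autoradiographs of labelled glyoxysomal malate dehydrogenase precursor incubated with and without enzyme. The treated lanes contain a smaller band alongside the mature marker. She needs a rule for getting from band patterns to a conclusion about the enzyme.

Require mature products from both thiolase and glyoxysomal citrate synthase precursors before concluding that processing is native. This rule follows from how a band arises.

A mature band appears whenever the junction is cut and the remaining protein survives. That can happen because an enzyme recognises the signal, or because the junction is simply easy to attack. Malate dehydrogenase allows the second route: even an unrelated cysteine endopeptidase trims it correctly.

DEG15 can supply either activity. In watermelon, the calcium-favoured dimer appears to be the processing enzyme, while the monomer is a general protease. Both predict her band, so it cannot distinguish them. An inactive mutant removes both activities and cannot distinguish them either.

The predictions separate with thiolase and citrate synthase, which the general activity is not expected to mature. She should therefore demand discrete, correctly sized products from each, absent with buffer or inactive enzyme.

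Soluble bacterial protein may fail despite added calcium and calmodulin. The supporting evidence is narrow, so she should check cleavability in her sunflower system with plant-derived dimer where possible.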